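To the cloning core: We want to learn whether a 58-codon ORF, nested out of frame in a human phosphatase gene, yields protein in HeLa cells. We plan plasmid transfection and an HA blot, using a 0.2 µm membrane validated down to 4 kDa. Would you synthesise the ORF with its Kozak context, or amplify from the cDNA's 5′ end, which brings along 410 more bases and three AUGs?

Losing so small a product during transfer would be most people's concern, but your membrane is validated well below its size.

Your options differ in whether the start site keeps its usual neighbours. How well a site is recognised can depend on sequence a long way off, so a tidier copy isn't necessarily a more active one. Your synthetic insert would lose three competing starts, but also whatever those 410 bases contribute. If it gave a blank, you might dismiss an ORF that cells really translate.

We would amplify from the 5′ end. With only a Kozak context, an internal start can be bypassed by so many scanning ribosomes that no protein is detectable, and the native leader can more than repay the cost of its AUGs. This rests on one gene, the mechanism is unknown, and many small ORFs do well alone, so we suggest making the short version for comparison.

We would also make a long version with all three AUGs mutated, which may give the most protein, although the intact one better represents your gene. All three will share the same tag and 3′ sequence. Please compare them as plasmids in HeLa, since the long leader's advantage can narrow with mRNA delivery and turn into a handicap in extracts. Collect RNA alongside each lysate, and verify any band against a mutant lacking the ORF's own AUG.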